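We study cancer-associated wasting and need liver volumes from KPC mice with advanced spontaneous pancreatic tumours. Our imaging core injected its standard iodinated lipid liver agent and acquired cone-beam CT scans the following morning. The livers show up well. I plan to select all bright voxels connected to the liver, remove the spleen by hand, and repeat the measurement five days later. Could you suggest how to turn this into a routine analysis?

Outline the pancreatic tumour before segmenting the liver, and ask which agent the core used. Fenestra LC also accumulates in spontaneous KPC tumours, regardless of the expectation that their dense stroma would keep it out. By the next day, parts can be as bright as liver, so your connected region could absorb an adjoining tumour as an extra lobe.

1. Inspect the pancreatic region in three planes for an irregularly bright mass, using ultrasound to resolve doubtful anatomy.
2. Draw an exclusion mask around all of it, including portions as dark as kidney.
3. Grow the liver region outside that mask and remove the spleen.
4. Multiply the remaining voxel count by the voxel volume.
5. Redraw the mask at follow-up. Tumour contrast can survive to day six, when its bright edge could pass for liver margin.
6. At necropsy, scan tumour, liver, spleen and kidney side by side.

That last check matters because observations of this uptake are few, and they supply no separating threshold. A different lipid product would need testing in its own right.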